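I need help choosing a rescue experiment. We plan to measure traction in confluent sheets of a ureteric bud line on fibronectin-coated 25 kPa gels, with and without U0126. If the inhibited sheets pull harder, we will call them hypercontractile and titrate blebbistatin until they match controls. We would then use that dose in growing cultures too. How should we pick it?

Measure vehicle and U0126 cultures at both about 80% and 100% coverage before choosing any rescue dose. In this line on these gels, inhibited cells exceed controls at closure, but they fall below controls at 80%. Their own traction is essentially level. The controls are what differ, pulling only a little over a third as hard in closed sheets.

A blebbistatin dose chosen at closure would thus be used to weaken growing sheets that already pull less than their controls.

Plate one passage at two densities on the same batch of gels, and image all four conditions together after equal culture and treatment times. Calculate root mean square traction over the cell-covered area, keeping open and closed fields separate. Count cells per area, repeat independently, and plot absolute values, since setting each control to one would hide the baseline difference.

If you see changing controls and flat treated values, drop the description "hypercontractile." Define rescue as restoring control traction at both coverages, and judge every candidate treatment against those two targets.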